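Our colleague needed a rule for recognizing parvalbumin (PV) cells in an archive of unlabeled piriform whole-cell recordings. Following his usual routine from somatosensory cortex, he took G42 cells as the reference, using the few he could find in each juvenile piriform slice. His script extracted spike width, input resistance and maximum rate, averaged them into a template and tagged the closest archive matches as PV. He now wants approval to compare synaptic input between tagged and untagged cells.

Rebuild the template from piriform PV-Cre cells before comparing any synaptic input. About 95% of cells labeled by that line there are PV-positive. G42 earned its reputation in neocortex, and its thin labeling in piriform is a sign that the labeled population may have changed identity.

The distinction matters for all three features. A piriform G42 template will lie around 1 ms, 450 MΩ and 70 Hz, while fast-spiking PV neurons nearby lie around 0.4 ms, 75 MΩ and 190 Hz. His script would thus collect slow, adapting neurons and leave the intended cells in the untagged group. Relaxing the match tolerance would only mix them.

He should verify this in his own material, because the supporting evidence is slim and confined to young animals. He can pool G42 and local PV-Cre recordings, add time constant, rheobase, sag, adaptation and interspike interval variability, standardize each feature and apply Ward's clustering. A separate G42 branch disqualifies the original template. Whether those neurons contain PV protein remains an open question that requires staining.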